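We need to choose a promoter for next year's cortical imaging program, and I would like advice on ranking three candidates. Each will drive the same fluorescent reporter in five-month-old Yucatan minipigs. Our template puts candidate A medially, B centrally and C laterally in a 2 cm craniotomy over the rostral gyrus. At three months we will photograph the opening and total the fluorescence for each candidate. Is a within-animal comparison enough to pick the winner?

Change the template first, or C could lose simply by being hidden. As these pigs grow, remodeling bone tends to cover lateral cortex while medial cortex remains exposed. Place all three candidates in a front-to-back row in the medial half, sparing the sagittal sinus and its veins, and rotate their order between animals. Photograph the vessels. At reopening, follow them to any absent spot and widen the hole laterally before scoring it. Rank only sites you have actually exposed. This placement rule is qualitative, so check it by measuring site-to-rim distances at both operations.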